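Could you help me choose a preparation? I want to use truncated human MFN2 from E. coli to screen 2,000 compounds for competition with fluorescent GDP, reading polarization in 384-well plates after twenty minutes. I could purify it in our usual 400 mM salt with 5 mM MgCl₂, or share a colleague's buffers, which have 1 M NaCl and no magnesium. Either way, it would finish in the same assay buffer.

Your probe is a labeled version of something the bacteria contain. When a sample comes with its own equivalent of what you add, much of the possible response has been used up beforehand. Fermentation offers an example: cultures given yeast extract make nearly as much butanediol without acetate as with it, because the extract already provides starting material.

In your plates, unlabeled bacterial nucleotide would be sitting where the probe should bind. That would narrow the gap between bound and free readings, and you might reject a good probe or lose real competitors in the noise.

Truncated MFN2 is particularly slow to release GDP, and your usual buffers leave it carrying host nucleotide and mostly dimeric. Choose your colleague's conditions. Working at 4 °C without magnesium, keep 1 M NaCl through lysis and Ni-NTA, then dialyze overnight against 800 mM. Wait until gel filtration to supply 150 mM KCl and 5 mM MgCl₂. Confirm by HPLC that denatured protein releases no nucleotide, and titrate the probe against that batch before screening.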